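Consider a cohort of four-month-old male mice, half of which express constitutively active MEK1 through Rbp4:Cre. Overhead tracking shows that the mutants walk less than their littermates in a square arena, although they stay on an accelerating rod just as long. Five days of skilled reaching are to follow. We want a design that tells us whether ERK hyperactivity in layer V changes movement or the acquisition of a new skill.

Start with the genetics. MEK1 is activated wherever Cre has acted, and for this driver that includes liver, where ERK governs hepatocyte proliferation and survival. Mutants therefore differ from littermates in both cortex and liver, and any behavioral difference could come from either. The first step is to test liver for recombination and compare liver weight divided by body weight in a few age-matched animals.

Next, reaching data exist only if the mouse wants food. Standard rationing assumes that an animal above 90% of its initial weight is safe. Here an oversized liver could disguise wasting, and mutants can sicken and die on such rations, although the mechanism and frequency are unknown. Chronic restriction is therefore ruled out, which is the most important decision in the design.

Motivation must instead come from a familiar treat and brief hunger. Supply sucrose pellets at home for at least a week, followed by two days of chamber habituation and two of shaping. Fast both genotypes for 2-4 hours before one daily session, and end it at 5 minutes, while interest remains high. Feed freely otherwise. Pilot two hours, going longer only if healthy mice reach too little, and pilot again for females or extended training. Assess condition daily, suspend fasting and consult a veterinarian at any illness, and necropsy any animal that dies.

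Because pellets retrieved depend on both effort and skill, require at least 20 shaping reaches and calculate success rate = successes / attempts. Compare attempts and exclusions across genotypes, and make sure controls improve.

Finally, liver disease can depress locomotion while largely preserving motor learning, so less walking with a normal rotarod fits a systemic cause, though that link is untested. Report lower spontaneous activity and name the liver as a candidate. Compare with Nex:Cre, which also covers layer V: unchanged distance there weakens a cortical account without excluding it. Localizing the effect requires something brain-restricted, such as local viral delivery of a Cre-dependent construct.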